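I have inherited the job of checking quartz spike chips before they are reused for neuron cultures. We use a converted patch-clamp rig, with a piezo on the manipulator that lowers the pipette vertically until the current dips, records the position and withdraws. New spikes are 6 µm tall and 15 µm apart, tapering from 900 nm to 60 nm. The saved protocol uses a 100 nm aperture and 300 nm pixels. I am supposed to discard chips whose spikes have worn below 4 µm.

Before rejecting anything, I need to know whether this rig can see a good spike. I would ordinarily expect a fattened peak of the correct height, but that requires the spike to pull the current down to the setpoint. A wall running alongside the pipette barely affects it.

The wall angle from vertical is arctan[(base − tip)/(2H)], where H is height. Mine is arctan(840/12000), or 4°. The apex is also narrower than the aperture and only a fifth of a pixel. A perfect chip could therefore read as flat and end up in the bin. Smaller pixels would sample the apex more often without making the walls more detectable.

The change that matters is orientation, so this is my plan.

1. I will set the pipette at θ = 33° above the chip, tilting the piezo with it so that hops follow the pipette's axis. The opening will then face the walls much more directly.
2. Hops must exceed H/sin θ, about 11 µm. I will use 13 µm if the piezo has enough travel.
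3. Each spike will hide a strip of length H/tan θ, about 9 µm, which fits within the spacing. I can rotate the chip to see the far faces.
4. Raw traces should resemble steps. I will correct the slope and rotate into substrate coordinates, taking height as w sin θ + u cos θ, where w points back along the pipette and u is perpendicular and upward.
5. I will compare shape and spacing with electron micrographs, and measure noise on a calibration grid at 33°, since tilting may increase it.

The evidence for vanishing spikes is thin. It gives no cutoff angle and does not rule out sideways contact. I will therefore try my aperture, setpoint and pixel size on a known good chip and examine it for damage before grading the rest.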